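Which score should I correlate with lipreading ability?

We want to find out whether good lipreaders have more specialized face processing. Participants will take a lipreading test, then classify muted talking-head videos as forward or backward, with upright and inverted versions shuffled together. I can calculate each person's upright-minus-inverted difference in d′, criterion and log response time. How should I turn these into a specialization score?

Best answer: Most people would standardize and average all three, but two may not measure specialization. The upright "forward" bias and slight speed advantage appear with shuffled orientations and aren't evident with separate blocks. The d′ advantage occurs with both.

Shuffling isn't a proven cause, so compare your version against counterbalanced single-orientation blocks, matching participant pool, videos, trial counts and exclusions. Test the design-by-orientation interaction. A gap that reliably narrows is design-dependent, while one that survives isn't explained by shuffling alone. Until you have that control, correlate lipreading with the d′ difference only.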